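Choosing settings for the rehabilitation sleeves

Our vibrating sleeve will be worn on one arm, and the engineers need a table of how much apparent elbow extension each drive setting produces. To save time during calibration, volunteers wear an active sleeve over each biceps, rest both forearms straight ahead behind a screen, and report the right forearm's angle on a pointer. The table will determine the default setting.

Most people would tabulate the pointer shifts directly, but these will probably understate what one sleeve does.

1. Calibrate with only the right sleeve running. With parallel forearms, vibrating the other biceps cuts the illusion by around a fifth, or 2–3°, although that arm is never judged.
2. If both must run, turn the left forearm out about 90° at unchanged elevation, because this removes most of its influence.
3. Compare one sleeve with two in both postures before fixing the default, because these figures are provisional and your device may differ.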